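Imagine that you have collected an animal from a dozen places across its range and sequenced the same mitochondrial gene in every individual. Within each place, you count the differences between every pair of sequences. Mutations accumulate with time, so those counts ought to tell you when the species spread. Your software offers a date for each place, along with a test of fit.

Look at the histograms before believing those dates. A single spatial expansion model expects one peak beyond zero. Give it two, and its age parameter, tau, usually follows the bigger, while the test may raise no objection. Places with identical histories can then receive wildly different ages. So lay each fitted curve over its data, pool places that no major barrier separates, and see which peaks recur locally. If two do, don't average. Simulate both one expansion and successive expansions, compare, and date supported peaks separately and provisionally, since secondary contact can look similar.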